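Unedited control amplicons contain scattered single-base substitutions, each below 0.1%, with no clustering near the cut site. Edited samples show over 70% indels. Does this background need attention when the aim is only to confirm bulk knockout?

No, you can go ahead. Scattered substitutions below 0.1% are ordinary PCR and sequencing error, and they have no bearing on an indel rate above 70%. Count only indels overlapping a narrow window around the cut, and set the analysis to ignore substitutions.

For confirming knockout, two other things matter more:

- Check the frameshift fraction in the allele table, because in-frame indels may preserve function. If one in-frame deletion dominates, another guide is the easiest fix.
- Confirm protein loss by flow or western blot, usually five to seven days after editing, or later for a stable protein.

When you report the result, remember that 70% refers to alleles, so the fraction of cells with every copy disrupted will probably be lower.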